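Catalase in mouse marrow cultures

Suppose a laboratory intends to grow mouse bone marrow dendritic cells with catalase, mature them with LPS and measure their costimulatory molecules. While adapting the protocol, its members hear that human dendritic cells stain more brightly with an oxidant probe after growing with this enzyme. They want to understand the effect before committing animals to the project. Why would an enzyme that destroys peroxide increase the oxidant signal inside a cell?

Added catalase acts in the medium, and the cell interior need not follow. When human monocytes differentiate for seven days in serum-containing medium with 1000 U/mL catalase, receiving LPS for the last two, they finish with roughly a third less H₂O₂ around them and a roughly 60% stronger oxidant signal within.

The likeliest reason is that the cells make more oxidant. What prompts them is less clear: they might be replacing peroxide drained into the medium, or the enzyme or something contaminating it might steer them toward a macrophage-like state richer in oxidants. The internal oxidants do affect their phenotype. The mitochondrial antioxidant MitoQ and the flavoprotein inhibitor diphenyleneiodonium (DPI) both lift their low CD86, and MitoQ curbs their high LDL uptake.

In mouse marrow cultures, a rise is something to look for before building on it.

1. Divide one marrow preparation between untreated and catalase-treated cultures, and mature them alike.
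2. At harvest, assay each supernatant with Amplex and peroxidase, and analyze the corresponding cells by CellROX flow cytometry. CellROX does not identify the oxidant, so record its fluorescence as an oxidant signal.
3. If the signal rises, repeat both conditions with vehicle, 20 nM MitoQ or 10 µM DPI. Measure phenotype, oxidant signal and viability together.
4. Accept a contribution from intracellular oxidants when a compound both dims the signal and opposes catalase's effect in viable cells. A DPI response cannot distinguish NADPH oxidase from mitochondria, because the drug acts on both.
5. Examine specificity with inactivated catalase, an endotoxin test of the stock, and 250 U/mL glutathione peroxidase in place of catalase. In the human cultures, this second enzyme also reduces CD80/CD86, though by less.

The laboratory should therefore spend its first marrow on the paired measurements, and commit animals to the inhibitor series only once it has confirmed a rise.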